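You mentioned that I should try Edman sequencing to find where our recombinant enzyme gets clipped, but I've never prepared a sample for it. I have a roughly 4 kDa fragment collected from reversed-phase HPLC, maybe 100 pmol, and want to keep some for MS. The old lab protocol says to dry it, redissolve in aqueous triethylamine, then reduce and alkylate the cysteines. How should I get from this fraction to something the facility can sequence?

I'd skip the triethylamine, reduction and alkylation, and submit the fraction nearly as it is. Water, acetonitrile and TFA are compatible with Edman sequencing, while extra handling loses peptide and risks blocking its N-terminus. Even fresh triethylamine can carry acetaldehyde, which may convert some of that N-terminus to a reversible Schiff base and give an extra peak at +26 Da in your MS. Unmodified cysteine gives a blank cycle, which rarely matters when you know the enzyme's sequence.

Set aside 10 to 20% for MS and freeze the rest in a low-binding tube. Ask the facility what volume they accept, and concentrate to that if needed, typically 20 to 30 µL, without drying completely. If it does dry, redissolve in 30 to 50% acetonitrile with 0.1% TFA. Send about half, since 10 to 50 pmol is normally ample, along with the construct sequence, and request six to eight cycles.

Measure the intact mass first. Edman only locates the clip if your fragment begins there. If it is the enzyme's N-terminal piece, you'll read the original start, or nothing if that is blocked, and the mass or sequencing the larger partner will give you the site.

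Reduce a little of the MS aliquot if you suspect disulfide-linked chains, which would give overlapping reads. Should you need to identify cysteines, use 5 mM DTT for 30 minutes at pH 8, then 15 mM iodoacetamide for 20 minutes in the dark, and repurify promptly by HPLC.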